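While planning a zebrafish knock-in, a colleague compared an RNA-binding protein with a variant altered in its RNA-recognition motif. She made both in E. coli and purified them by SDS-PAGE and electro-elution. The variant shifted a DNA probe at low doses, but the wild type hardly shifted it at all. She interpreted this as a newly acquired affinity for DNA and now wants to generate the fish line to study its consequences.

A gel shift reflects only the protein that is available to bind, and bacterial RNA can keep protein occupied even after SDS purification. A variant that holds RNA poorly may therefore arrive cleaner and appear to have gained an activity that the wild type also has.

Before committing to fish, she should compare four titrations: each protein with and without prior RNase digestion, all of the same age. She can begin with 0.5 units of RNase A and 20 units of T1 per 500 ng, at 37°C for 30 minutes. Lanes containing DNA and matching RNase doses will reveal enzyme-induced shifts, while all four samples without probe will reveal co-purified DNA.

The treated wild type is the decisive sample. Its weakness counts only if it is still soluble, lacks RNA on a gel and reads about 0.5–0.7 for A260/280 after fragment removal. Otherwise, she should try repurifying both proteins by anion exchange or on-column urea washing with refolding.

If the gap closes, her rationale needs revising. If it persists, it supports a difference in vitro, though binding in embryos remains unproven.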